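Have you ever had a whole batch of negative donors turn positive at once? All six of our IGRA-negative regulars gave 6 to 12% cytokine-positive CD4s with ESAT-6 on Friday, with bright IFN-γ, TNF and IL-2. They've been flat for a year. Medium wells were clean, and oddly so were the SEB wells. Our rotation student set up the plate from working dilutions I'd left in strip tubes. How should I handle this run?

This looks like SEB and ESAT-6 were swapped: 6 to 12% with all three cytokines is typical of SEB, and your SEB wells were blank. Record the run as invalid, including any test samples, and don't relabel the data or reclassify the donors.

- Go through the plate map and strips with the student, since a strip is easily reversed or mislabelled by anyone.
- Repeat with fresh dilutions from stock, adding a known ESAT-6 responder if available.
- If there are leftovers, test both old dilutions alongside on one negative donor. The old "ESAT-6" alone behaving like SEB confirms the tubes were swapped, while correct behaviour points to plating. If fresh ESAT-6 also fires, replace that stock.

In future, keep SEB in a separate coloured tube and add it last.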